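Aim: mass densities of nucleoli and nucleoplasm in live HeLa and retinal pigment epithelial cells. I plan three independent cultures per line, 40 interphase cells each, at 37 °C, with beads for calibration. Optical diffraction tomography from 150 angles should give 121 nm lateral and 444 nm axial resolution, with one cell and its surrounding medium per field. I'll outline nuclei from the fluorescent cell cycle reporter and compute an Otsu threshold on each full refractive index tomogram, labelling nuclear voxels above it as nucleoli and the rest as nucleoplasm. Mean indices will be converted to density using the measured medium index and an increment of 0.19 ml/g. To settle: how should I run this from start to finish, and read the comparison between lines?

The tomogram responds to refractive index, so I need to ask which contrast Otsu will find. Each full field contains abundant medium at roughly 1.337, cytoplasm and nucleoplasm at roughly 1.35 to 1.37, and a tiny volume of denser nucleoli. The dominant split is medium versus cell, so the threshold will probably fall below nucleoplasm.

If there were no nucleoli at all, I would still label nearly the whole nucleus as nucleolar. My "nucleoli" would report roughly the nuclear mean, and my "nucleoplasm" would be a few dim or edge voxels. Differences between lines could then reflect cell thickness and field coverage, and beads would not reveal the error.

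So I would calibrate with beads, measure the medium, acquire the tomograms and outline nuclei as planned, then erode each nuclear mask slightly and compute the threshold only within it. Because Otsu always returns a split, and dense chromatin can mimic nucleoli, I would check for a few compact bodies and validate against a nucleolar marker in a subset of each line. After excluding blurred borders, I would calculate density in g/ml as (mean index minus medium index)/0.19, then compare each compartment between lines using culture means. I expect nucleoli to be denser in both, but only the corrected masks can show whether the lines differ.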